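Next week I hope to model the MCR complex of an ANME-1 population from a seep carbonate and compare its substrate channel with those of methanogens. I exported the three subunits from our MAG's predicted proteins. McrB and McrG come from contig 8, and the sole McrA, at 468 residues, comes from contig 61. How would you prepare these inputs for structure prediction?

Begin by translating contig 8 from mcrG onward in all six frames and comparing it with full-length ANME-1 McrA. Your exported protein is about 100 residues short and may come from a second gene of unknown function, while the operon's own copy lies uncalled at the contig end. Check contig 61 for XerC/XerD-type integrases bracketing the gene, a signature seen so far only in MAGs. If both signs appear, complete the operon copy by PCR and sequencing, and model that protein. Otherwise, apparent channel differences could simply reflect the wrong subunit.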